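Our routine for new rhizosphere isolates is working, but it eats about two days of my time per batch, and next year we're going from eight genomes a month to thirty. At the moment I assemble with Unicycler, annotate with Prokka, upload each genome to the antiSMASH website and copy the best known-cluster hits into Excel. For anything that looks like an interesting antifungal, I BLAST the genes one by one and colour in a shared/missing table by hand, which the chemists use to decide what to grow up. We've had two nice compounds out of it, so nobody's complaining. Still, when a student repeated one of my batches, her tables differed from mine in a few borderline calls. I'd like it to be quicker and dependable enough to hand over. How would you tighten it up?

I'd replace the manual BLAST and colouring with cblaster first, since that is probably where both the time and the disagreements arise. It searches each cluster against a local genome database and exports the table.

Fix the rules in writing. Start with present at 50% identity and 80% coverage, with weaker hits and contig edges marked uncertain, then tune on the batch your student repeated and your two successful clusters. Confirm absences with tblastn against the assembly.

Next, chain Unicycler, local antiSMASH and cblaster in Snakemake, pinning software and database versions and extracting KnownClusterBlast hits from the JSON. A shell loop will do if that's easier to maintain. Give antiSMASH the assembly FASTA with --genefinding-tool prodigal, and build the cblaster database from its whole-genome GenBank output. Run Prokka separately, since by default it drops genes overlapping even a spurious tRNA prediction, making them look missing. Add BiG-SCAPE once repeat clusters become a nuisance.

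Keep the chemists' table layout, and review only the uncertain calls yourself.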